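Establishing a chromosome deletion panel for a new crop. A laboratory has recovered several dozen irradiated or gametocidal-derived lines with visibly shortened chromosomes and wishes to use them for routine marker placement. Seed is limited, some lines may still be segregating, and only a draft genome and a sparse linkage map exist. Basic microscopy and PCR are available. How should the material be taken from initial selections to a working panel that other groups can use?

Secure the seed and fix the deletions first, then characterise them with markers. Give each selection a permanent identifier, reserve some seed, and bag and harvest plants individually. Backcross to the parent once or twice where possible to reduce background damage, selecting against any gametocidal chromosome, which would keep causing breaks.

Screen about 10 to 20 progeny per line by root-tip cytology and PCR. Presence or absence markers cannot distinguish heterozygotes from normal plants, so confirm homozygotes in the next generation. Deletions that are lethal or sterile when homozygous, as is common in diploids, must be maintained as heterozygotes and scored by dosage or in hybrids with a polymorphic parent.

Design roughly five to ten single-copy markers per arm from scaffolds anchored to the linkage map. Run them with the parent, a water blank and an internal amplification control, repeating every absence. Terminal deletions should form a nested series, and exceptions suggest rearrangements or assembly errors. Include several distal markers, because a visibly shortened line may keep part of the missing segment elsewhere, making distal markers look proximal. If one line reproducibly breaks the order for several markers, do not use its breakpoint as a bin boundary. If affordable, outsourced sequencing at about 1× will sharpen breakpoints and reveal hidden losses.

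Choose a core set with distinct breakpoints and nested losses, define bins by flanking markers, and validate it blind with markers of known position. Multiply seed, rechecking each generation, and deposit it in a genebank with pedigrees, karyotype images, primers and scores. Allow three or four generations, and distribute DNA while seed is scarce.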